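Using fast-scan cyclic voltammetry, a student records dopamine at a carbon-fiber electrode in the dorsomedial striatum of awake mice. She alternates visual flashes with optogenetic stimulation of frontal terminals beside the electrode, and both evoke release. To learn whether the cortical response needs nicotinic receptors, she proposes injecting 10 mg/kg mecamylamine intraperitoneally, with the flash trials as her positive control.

**1. If only the flash response shrinks, is the cortical response independent of nicotinic receptors?**

She cannot conclude that. This systemic dose can strongly suppress sensory-evoked dopamine while sparing optogenetically evoked release that is sensitive to local block. The difficulty lies in the pharmacology, so detecting dopamine with an electrode does not avoid it.

**2. What experiment should she run?**

She should place an optofluid cannula, which carries both light and drug, immediately beside the electrode. After collecting baseline responses, she should infuse mecamylamine at 2 µg/µL and 0.06 µL/min for ten minutes, then repeat the stimulation. Every mouse also needs a saline session on a separate, counterbalanced day. The quantity to compare is 100 × post-infusion peak / baseline peak.

**3. What would support nicotinic dependence?**

The response should fall further with drug than with saline, plausibly by a little over half. That expectation comes from limited photometry evidence, so she should pilot her arrangement. Concentrated mecamylamine can also inhibit NMDA receptors, so she should check separately that evoked acetylcholine persists.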